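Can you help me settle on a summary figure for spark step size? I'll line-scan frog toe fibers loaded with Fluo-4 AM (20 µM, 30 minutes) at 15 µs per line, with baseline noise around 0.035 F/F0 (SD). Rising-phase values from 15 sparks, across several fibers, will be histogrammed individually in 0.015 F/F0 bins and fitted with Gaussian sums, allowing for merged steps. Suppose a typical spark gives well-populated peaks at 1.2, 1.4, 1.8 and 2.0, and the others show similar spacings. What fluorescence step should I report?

Your gaps are 0.2, 0.4 and 0.2, which fit a 0.2 ladder with the 1.6 level skipped or too brief to register. Averaging them to 0.27 would count a double step as a single one.

Binning could create or merge peaks if the bins approached their spacing, but yours are about 13 times narrower. Shifting the edges would move a peak by only around 0.01. Noise should grow from 0.035 to roughly 0.05 at F/F0 of 2, leaving neighbours at least four standard deviations apart. A rise of roughly 5 ms supplies about 300 lines, or dozens per peak. Chance bumps can occur, especially after smoothing, but well-populated peaks with this spacing recurring across fibers are harder to explain that way.

The dye's response also matters. A doubling of fluorescence is well short of Fluo-4 saturation, consistent with the uncompressed top gap. However, binding and diffusion act over roughly a millisecond, far slower than your scan, so fluorescence does not directly count open channels. That limits the interpretation without changing the measured spacing.

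I would report an apparent step of about 0.2 ΔF/F0, with its spread across sparks and fibers, and state that the 0.4 gaps were counted as two steps.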